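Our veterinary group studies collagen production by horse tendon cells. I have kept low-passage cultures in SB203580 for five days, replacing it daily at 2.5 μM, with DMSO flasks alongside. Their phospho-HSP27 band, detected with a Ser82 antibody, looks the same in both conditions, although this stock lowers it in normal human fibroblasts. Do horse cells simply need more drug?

Test p38's direct substrate before changing the dose. Other kinases can phosphorylate that HSP27 site, and in Rothmund–Thomson fibroblasts the signal can survive p38 inhibition. Whether tendon cells behave similarly needs checking.

Blot both lysates with a total MK2 antibody that recognizes the horse protein, separating 45–50 kDa carefully. Look for a doublet in DMSO, without which the test is uninformative. If treatment removes the upper, activated band and preserves the lower, keep your dose. If that band persists, review drug handling and dosing.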